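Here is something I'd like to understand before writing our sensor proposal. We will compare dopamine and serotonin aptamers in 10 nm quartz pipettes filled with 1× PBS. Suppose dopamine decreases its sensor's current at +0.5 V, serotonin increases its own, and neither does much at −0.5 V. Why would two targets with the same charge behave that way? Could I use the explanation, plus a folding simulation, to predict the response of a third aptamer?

The opposite responses are real, but their cause is unsettled. With the pipette positive relative to the bath, these sensors are on their low-current branch. Dopamine reduces that current and strengthens rectification, while serotonin increases it and weakens rectification. Target charge therefore can't tell you the direction. The absence of a trend at negative bias is less certain.

The aptamers also change shape differently. On binding, the dopamine aptamer layer contracts on a flat surface, whereas the serotonin aptamer elongates. One possibility is that contraction packs the layer's charge more densely and also slows ions within it, with expansion doing the reverse. Those effects would reinforce each other on the low-current branch and tend to offset each other on the high-current branch. Alternatively, each fold might alter the tip's open area and charge in its own way.

Neither account is proven, so simulated contraction or expansion won't give you a dependable sign for a third aptamer. Plan to measure it.

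1. Start with openings near 10 nm for layers about 5 nm thick. The dopamine response is lost at 20 nm.
2. Make a scrambled-sequence control for each aptamer.
3. Collect repeated blank sweeps from −0.5 to +0.5 V.
4. Sweep again through increasing target concentrations. For dopamine, include femtomolar and picomolar standards, and expect a plateau around 1 nM with the current down by about a tenth. Find the other ranges empirically.
5. Compute (I − I₀)/I₀ at both polarities, using the corresponding blank current as I₀, and compare it with drift and the control.
6. For the third aptamer, look near +0.5 V first, but take its sign and final reading voltage from those sweeps.

In the proposal, present the mechanism as a hypothesis, budget for screening the third aptamer, and commit to calibrating dopamine and serotonin at +0.5 V.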